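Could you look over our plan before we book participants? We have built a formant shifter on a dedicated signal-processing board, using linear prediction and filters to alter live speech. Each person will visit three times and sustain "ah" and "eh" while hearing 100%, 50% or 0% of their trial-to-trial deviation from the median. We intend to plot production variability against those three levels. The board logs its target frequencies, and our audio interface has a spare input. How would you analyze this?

Most people would put the programmed percentages on the horizontal axis, but that assumes the board delivers them. It estimates and filters real speech imperfectly, and natural deviations are small enough for those errors to matter. Your 0% condition might deliver nearer 50%. That size is known only for one software implementation, and intermediate settings are untested, so calibrate your board.

Feed the earphone signal into the spare input, and pilot 0% first, followed by 100%. Extract microphone and earphone formants with an unrelated offline tracker, using the middle fifth of each vowel. Express F1 and F2 as c = 1200 × log2(F / baseline median), with offline medians matched to person, vowel and window. Calculate D = sqrt(c1² + c2²) per trial and R = mean earphone D / mean microphone D per person.

Expect R near 1 at 100%, and examine the tracks for errors and fixed offsets. If 0% already yields about 0.5, make that your half condition and drop the claim of complete removal. Try a higher setting for half only if R is clearly lower. Keep recording throughout the study, and plot behavior against measured R.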